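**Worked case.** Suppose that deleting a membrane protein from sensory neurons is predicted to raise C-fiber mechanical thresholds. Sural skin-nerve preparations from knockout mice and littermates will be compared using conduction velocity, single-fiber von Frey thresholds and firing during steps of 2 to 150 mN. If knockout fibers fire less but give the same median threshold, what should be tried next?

Before revising the hypothesis, consider whether the two mechanical tests had an equal chance of succeeding. When a precise test finds an effect and a rounded, noisy one does not, the disagreement may come from the tools.

The steps are machine-controlled and scored spike by spike. The filaments are applied by hand, and a set that jumps from 4 to 6.8 mN gives every threshold between those forces the same value. Both weaknesses favor a null result. Turning straight to mechanisms of gain could mean abandoning a correct prediction.

The tied medians leave threshold undecided, so the next experiment should remeasure it. Apply a continuous, feedback-controlled ramp, initially 0 to 100 mN over 10 seconds, with the same tip and rate in both genotypes, and note the force at the first spike. This is likely, though not proven, to expose shifts that filaments overlook. Report the difference with its confidence interval, then replot step firing against force minus each fiber's ramp threshold. Converging curves would suggest that a threshold shift explains the missing spikes, whereas a remaining difference in slope would point to reduced gain.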